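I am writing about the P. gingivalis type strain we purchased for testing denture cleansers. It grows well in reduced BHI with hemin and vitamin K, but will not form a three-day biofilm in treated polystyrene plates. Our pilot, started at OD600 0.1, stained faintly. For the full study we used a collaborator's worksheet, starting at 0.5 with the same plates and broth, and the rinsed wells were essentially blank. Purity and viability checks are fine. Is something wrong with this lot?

The lot is probably fine. More likely, the inoculum is too heavy. This strain can form less biofilm as starting density rises, which fits faint staining at 0.1 and none at 0.5. Dense cultures may exhaust nutrients or settle loosely and leave with the rinse.

Start at OD600 0.01 and gently replace about three-quarters of the medium daily. There is no established cutoff, so compare 0.003, 0.01, 0.03 and 0.1 in your plates. Rinse gently and stain at 48 and 72 hours, including blanks.

If staining stays weak, coat the wells and blanks with clarified, filter-sterilized saliva for two hours at 37°C. Compare coated and bare wells in BHI and in tryptic soy broth with yeast extract, hemin and vitamin K.

Try saliva-coated, unpolished denture acrylic too, as it should retain more cells and suits cleanser testing better. If everything stays blank, compare an independent stock and request a replacement if that one sticks.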